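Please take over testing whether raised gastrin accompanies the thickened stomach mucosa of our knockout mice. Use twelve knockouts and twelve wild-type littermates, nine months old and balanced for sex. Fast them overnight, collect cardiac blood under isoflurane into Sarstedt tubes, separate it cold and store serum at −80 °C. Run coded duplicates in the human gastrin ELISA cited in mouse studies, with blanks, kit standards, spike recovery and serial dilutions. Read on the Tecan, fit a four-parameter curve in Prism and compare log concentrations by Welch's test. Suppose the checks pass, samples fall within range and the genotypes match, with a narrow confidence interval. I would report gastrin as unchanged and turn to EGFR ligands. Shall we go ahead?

Before we drop gastrin, we need to know what produced the colour in those wells. The kit reports binding by antibodies made for human gastrin. Mouse gastrin shares the amidated C-terminus but differs further along the peptide, so recognition depends on the epitopes. Use in other mouse studies is encouraging, but does not establish that recognition.

Imagine that the kit barely sees mouse gastrin, and other serum components supply a steady background. Blanks and standards would behave, and spike recovery would pass because we would be adding the human standard. Serial dilution would expose many matrix effects, but a cross-reacting substance can dilute in parallel too. Both genotypes could then fall within range and match, with a narrow interval. None of our checks shows that the reading moves when a mouse's own gastrin rises.

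The sampling is less troubling. Fasting lowers gastrin and removes meal-related variation, but a substantial rise from impaired acid secretion should generally persist. Isoflurane and tube type are shared between groups, and cold separation and freezing should limit degradation, so these are unlikely to erase a large difference. Precursor forms, meal responses and an earlier transient rise could escape us, but those limit the claim to the measured forms in fasted, nine-month-old animals without undermining the comparison.

I would go ahead with one addition. We should run serum from a few wild-type mice given omeprazole for about a week, fasted and bled identically, alongside vehicle controls. Acid suppression should raise their own gastrin, roughly severalfold. If the kit shows that clearly, we can report no detectable change in fasting gastrin at nine months and turn to EGFR ligands. If it does not, the match remains uninterpretable until we remeasure with an assay that passes this test. The kit may well work, but I am fairly sure the present checks leave a real risk of a false negative.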